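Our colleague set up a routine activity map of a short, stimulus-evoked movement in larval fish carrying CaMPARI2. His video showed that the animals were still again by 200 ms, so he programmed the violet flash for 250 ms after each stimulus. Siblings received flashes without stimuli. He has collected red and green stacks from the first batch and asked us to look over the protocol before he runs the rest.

After a brief burst of activity, CaMPARI2 becomes most convertible hundreds of milliseconds later than the movement would suggest. Calcium buildup and a slow transition in the indicator are the likely reasons, though that explanation is unproven. His flash is therefore probably early. A later one could raise enrichment in the strongest regions by half or even double it, with better agreement among fish. He should not read pale regions in his first batch as inactive.

We recommend these revisions, of which the first matters most.

1. Move the onset to 750 ms after the stimulus, using 250 ms of 405-nm light. If temporal precision is worth smaller fold changes, a 125-ms flash at 625 ms is an alternative.
2. Confirm the choice locally. Support for 500-750 ms comes from one line performing one behavior, and other groups have had mixed outcomes. Select the expected regions first, then compare their strength and consistency at 250, 500, 750 and 1,000 ms in groups of about ten.
3. Deliver around 100 flashes, with stimuli some 45 s apart to reduce habituation. Fewer, longer flashes would add noise. Use a power meter, and aim for 12.5-25 s altogether at about 1.1 W/cm².
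4. Replace the light-only siblings with fish that receive every stimulus, each immediately preceded by the flash. Unstimulated fish do not share the slow changes in state that repeated stimulation causes. Compare response rates under both schedules, since the animals can see the light.
5. Register the stacks to an atlas and divide red by green to obtain R. For each fish and region, report log2(R / median control R).
6. Check that the relevant cells express the green protein and that established sensory and motor regions rank highly. Poor labeling there calls for another look at timing before any increase in exposure.

If the movement proves light-sensitive or only loosely tied to the stimulus, pERK or immediate early gene mapping may serve him better.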